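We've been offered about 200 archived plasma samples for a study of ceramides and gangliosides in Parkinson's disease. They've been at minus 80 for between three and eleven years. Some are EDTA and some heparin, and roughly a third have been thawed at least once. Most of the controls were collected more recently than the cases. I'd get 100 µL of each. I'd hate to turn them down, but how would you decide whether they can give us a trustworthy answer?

I'd decide from the sample records first. Your main risk is that storage time tracks diagnosis, and statistics cannot separate the two unless cases and controls overlap.

- Request collection date, anticoagulant, thaw count, processing delay, age, sex, fasting status and medication, especially statins and levodopa.
- Count the pairs you can match on anticoagulant, thaw history and collection within about a year, with similar age and sex. Thirty pairs gives roughly 80% power for a difference of 0.75 standard deviations, before multiple testing.
- If enough remain, pilot about 20 samples spanning the conditions. Ceramides need around 10 µL and major gangliosides such as GM3 around 25 to 50 µL, so aliquot at the first thaw.
- Test both anticoagulants and up to three thaws on fresh volunteer plasma. Ceramides are fairly robust, but I'm less sure of gangliosides, and this won't mimic a decade of storage.

With reasonable overlap, accept them, make the matched subset your primary analysis, and use the full set as supporting evidence. Randomize extraction and run order, include pooled QCs, and look for storage trends within each group.

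With almost no overlap, ask for older controls from the same biobank. Failing that, treat the study as exploratory, and take it on only if you can replicate in another cohort.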